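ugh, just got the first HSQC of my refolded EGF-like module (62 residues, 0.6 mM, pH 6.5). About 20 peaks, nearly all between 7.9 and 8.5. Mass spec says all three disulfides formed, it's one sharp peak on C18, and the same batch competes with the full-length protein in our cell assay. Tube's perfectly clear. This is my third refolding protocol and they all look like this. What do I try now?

I'd stop changing the refolding. Your protein is probably folded but aggregating, with its core invisible under these NMR conditions. Lines from rigid residues broaden with particle mass, so the dispersed peaks vanish first. An unfolded chain would give close to 55 peaks, so your 20 are likely just the flexible tails and loops, and the activity and single C18 peak both favor one correct isomer.

There are three causes worth considering, likeliest first:

- The module may self-associate at 0.6 mM. Soluble oligomers leave the tube clear, fall apart on C18, and may never form at assay concentrations. Dilute it and try the mild detergent CHAPS, as below. You can also move the pH at least a unit from the pI, and compare 50 and 200 mM NaCl. If it stays sticky, try 50 mM each of arginine and glutamate.
- The core may be exchanging between conformations. Compare 15, 25 and 40 °C. Check the sequence for the calcium-binding EGF consensus too, because your cell medium probably supplies calcium that your NMR buffer lacks. If it's there, add 5 to 10 mM calcium chloride in MES, since phosphate will precipitate it.
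- The bulk could be a wrong disulfide isomer, with a minor species providing the activity. Neither intact mass nor dispersion proves the pairing, so take this seriously if your potency is much weaker than expected.

The quickest test is to dilute an aliquot to about 20 µM and run an HSQC overnight or longer, with the contours taken down near the noise. Then add CHAPS in steps to about 10 mM at constant pH and temperature, since dilution alone may not be enough. These amounts are starting points. New dispersed peaks point to association, so keep the batch and use the mildest condition that gives nearly the full count. If nothing changes, try calcium and temperature on that same tube. Size exclusion with light scattering, or diffusion NMR at both concentrations, will give you an independent check on size.

Also try pH 3 to 4 if calcium isn't involved, as many small disulfide-rich domains give their best spectra there.

CHAPS may interfere with binding, so recheck any negative result without it. Add a slight excess of unlabeled module to its 15N-labeled partner and watch for fading peaks as well as shifts, with a nonbinding domain as a control.

If the core stays invisible, map the disulfides by nonreducing digestion and MS. If they're right, extend the construct by a few native residues or include the neighboring domain, which may cover a sticky surface.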